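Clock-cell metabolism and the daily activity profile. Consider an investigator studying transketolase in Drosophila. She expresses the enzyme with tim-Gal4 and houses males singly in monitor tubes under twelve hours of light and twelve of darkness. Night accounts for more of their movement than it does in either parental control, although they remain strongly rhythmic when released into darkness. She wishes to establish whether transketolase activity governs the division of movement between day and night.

The essential comparison is with flies that express other proteins from the same driver. Under tim-Gal4, proteins with no connection to the pathway can change the day/night balance while period and rhythm strength stay normal. Parental controls produce no driven protein and therefore miss this effect, which can be as large as the entire phenotype. Replication and backcrossing do not remove it.

Begin by crossing the driver to four UAS lines: transketolase, a catalytically impaired transketolase, lacZ and luciferase. The lines should share background and copy number and, where feasible, vector and insertion site. Outcross the driver and each UAS line as well, making nine genotypes.

Record them together, with about 32 flies apiece, for five days in light-dark and at least four in constant darkness. For every fly, calculate

index = (D − N)/(D + N),

where D and N are mean day and night activity. Treat the lighting conditions separately, using subjective day and night in darkness. Examine D and N themselves, because quieter days and busier nights both lower the index.

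Next, compare each unrelated protein with its own parents to find the direction and size of the nonspecific shift. Then compare transketolase directly with the unrelated proteins by ANOVA with Tukey's test. Specificity requires consistent differences from both, and from its parents, that variation among UAS-only lines cannot explain. When the unrelated proteins reproduce the phenotype, there is no evidence of a specific effect. Until they are tested, specificity is unresolved.

A claim about catalysis additionally requires a difference from the mutant at comparable protein levels. The mutant alone is insufficient, since a shared phenotype might reflect residual activity, binding or expression burden.

Evidence for this artifact is limited to males and tim-Gal4, and its mechanism is untested. Its size should be measured afresh in each experimental system.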